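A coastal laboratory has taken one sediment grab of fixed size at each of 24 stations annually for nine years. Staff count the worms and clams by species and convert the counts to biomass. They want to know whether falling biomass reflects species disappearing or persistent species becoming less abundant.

**Why not estimate chance turnover by shuffling animals between years?**

With yearly totals fixed, shuffling preserves the drop in numbers. If every species halved, the baseline would contain the entire decline, and subtracting it would leave nothing on average.

**Where should the baseline come from?**

It should come from within each grab. From its N animals, randomly assign k to A and the others to B, drawing k from Poisson(N/2) until neither is empty. Partition the biomass difference, in both directions, into species found only in the first half, only in the second, and in both. This is lag zero. Clumped animals can make it too small, so check it against replicate grabs where possible.

**How does real change show up?**

Partition between years using the same halves, A with A and B with B, so that sampling effort matches the baseline. Regress each component on lag, including zero, with random effects for station and both years. Repeat over random subsets that use each grab once. Losses deepening beyond lag zero indicate species becoming scarcer or absent.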